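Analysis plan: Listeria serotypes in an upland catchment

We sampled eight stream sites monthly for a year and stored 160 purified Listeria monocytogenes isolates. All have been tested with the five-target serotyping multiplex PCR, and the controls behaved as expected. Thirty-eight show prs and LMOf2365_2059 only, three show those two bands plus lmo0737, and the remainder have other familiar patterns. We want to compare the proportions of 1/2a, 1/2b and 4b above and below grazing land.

The 38 two-band isolates will not count as 1/2b until independently checked. Their pattern also arises in 4b ST782, which lacks LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, so the key could inflate 1/2b at the expense of both other serotypes. Controls, singleplex repeats and in silico PCR cannot reveal this, because the bands reflect the genes correctly.

1. We will record PCR profile, final serotype and supporting method separately.
2. We will flag the three isolates that also carry lmo0737. In pure culture, this dual profile points to 1/2a. An additional LMOf2365_1900 band would indicate the 4b variant IVb-v1.
3. We will sequence all 41 and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST), disregarding the software's PCR-serogroup output. Lineage separates 1/2a (II) from 1/2b (I), but ST782 is also lineage I, so we will identify each clone.
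4. Where sequencing is unavailable, we will serotype live cultures with full antiserum panels. O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b.
5. If neither is affordable, we will screen with seven-locus MLST or additional lineage-specific and 4b-specific targets, recognizing that these markers can also move. Unverified two-band isolates will be tabulated as "PCR profile IIb, serotype unconfirmed."
6. Serology or core-genome assignment will overrule conflicting bands. We will inspect each missing marker's locus and flanking genes to distinguish true loss from an assembly gap. We will not assume that a sequence type has one band pattern.
7. The PCR is accurate for most common clones, but its error rate in nature is unknown. We will estimate ours as the number reassigned divided by the number of 1/2b-profile isolates independently checked.

We will then compare upstream and downstream proportions using the final serotypes, showing unconfirmed isolates separately.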